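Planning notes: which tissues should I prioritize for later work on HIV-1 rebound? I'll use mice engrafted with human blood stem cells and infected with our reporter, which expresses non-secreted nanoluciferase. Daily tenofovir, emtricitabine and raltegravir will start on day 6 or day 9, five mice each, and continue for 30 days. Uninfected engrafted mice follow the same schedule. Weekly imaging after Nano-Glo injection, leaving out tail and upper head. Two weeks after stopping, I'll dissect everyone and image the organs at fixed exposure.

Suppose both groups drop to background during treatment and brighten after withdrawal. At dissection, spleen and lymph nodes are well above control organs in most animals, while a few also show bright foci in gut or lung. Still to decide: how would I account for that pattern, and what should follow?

The substrate is the first possible source of misleading light, because furimazine can oxidize without enzyme and its vehicle can irritate the injection site. That glow is weak beside nanoluciferase output, and uninfected mice receive the same substrate, drugs and dissection. Tenofovir, emtricitabine and raltegravir are not expected to generate light, and the signal rises after their removal.

Enzyme left from the inoculum, released by dying cells or smeared by instruments could also glow outside infected cells. However, the reporter is not secreted, and leftover protein cannot explain a fall to background followed by brightening. Transfer during dissection is unlikely to favour the same lymphoid organs repeatedly.

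Uneven substrate delivery, delay before imaging and absorption by haemoglobin can distort brightness. These effects blur fine rankings, but absorption would dim the blood-rich spleen, making its signal conservative.

The pattern is best explained by real rebound concentrated where human CD4 T cells are plentiful, with more variable involvement of gut and lung, plausibly reflecting patchy engraftment and seeding. Spleen and lymph nodes should come first, with gut and lung secondary and sampled at the bright foci. Staining for p24 or viral RNA can identify the cells involved. Two weeks allows spread, so locating where rebound begins will require collection during treatment and soon after withdrawal.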